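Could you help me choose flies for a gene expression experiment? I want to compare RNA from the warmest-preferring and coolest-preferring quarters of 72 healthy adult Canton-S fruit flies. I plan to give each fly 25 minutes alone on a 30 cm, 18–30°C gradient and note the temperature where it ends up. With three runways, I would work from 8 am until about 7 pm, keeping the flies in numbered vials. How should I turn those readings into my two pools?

Change the schedule before ranking anything. Canton-S flies prefer warmer temperatures later in the day, so your warm pool would tend to collect the flies tested last. For this strain, tested alone on a 30 cm gradient, a reading at three minutes yields nearly the same average as one at 10–20 minutes, and a given fly's three-minute readings are similar on consecutive days.

1. Let each gradient equilibrate for 10 minutes, and hold lighting, room temperature and humidity steady.
2. Test only from 2:30 to 4:30 pm. Release a fly, record the temperature at its position after three minutes, retrieve it and recheck the gradient.
3. Allow one to two minutes for handling. Each runway then takes 24–30 flies, so all 72 fit into one session.
4. Repeat the next afternoon in a shuffled order, and average each fly's two values so that the ranking depends less on one reading.

Take the top 18 and bottom 18, and freeze both sets at the same time of day for extraction.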